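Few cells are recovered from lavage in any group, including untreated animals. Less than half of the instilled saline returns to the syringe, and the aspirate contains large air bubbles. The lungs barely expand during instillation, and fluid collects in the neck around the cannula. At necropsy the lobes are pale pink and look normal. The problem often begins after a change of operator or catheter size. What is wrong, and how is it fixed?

The cannula is not sealed in the trachea, so saline escapes into the neck and air is drawn in on withdrawal. Usually the catheter is too narrow or the ligature is loose or misplaced.

Watch the exposed trachea while slowly instilling saline, and correct the leak according to where it appears:

- If fluid wells up at the entry hole, tighten the ligature around both trachea and cannula, on the lung side of the opening, and add a second tie. Use a snug catheter, typically 20 to 22 gauge for adult mice or 14 to 16 gauge for rats.
- If it emerges lower down or behind, the wall is torn or the tip lies outside the lumen. Reinsert a blunt cannula and tie beyond the damage, staying above the bifurcation. Making the first opening just below the larynx leaves room for this rescue.
- If bubbles persist with a dry neck, tighten or replace the hub connection and prime the cannula.

For a mouse, instil 0.8 mL slowly and withdraw gently, three times, since hard suction collapses the airway. All lobes should inflate, and about 80% should return, with a little less on the first wash. Fine surfactant foam is normal.

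Have new operators practise on surplus carcasses with dyed saline, and exclude the leaking samples, since scaling for volume will not reliably correct their counts.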